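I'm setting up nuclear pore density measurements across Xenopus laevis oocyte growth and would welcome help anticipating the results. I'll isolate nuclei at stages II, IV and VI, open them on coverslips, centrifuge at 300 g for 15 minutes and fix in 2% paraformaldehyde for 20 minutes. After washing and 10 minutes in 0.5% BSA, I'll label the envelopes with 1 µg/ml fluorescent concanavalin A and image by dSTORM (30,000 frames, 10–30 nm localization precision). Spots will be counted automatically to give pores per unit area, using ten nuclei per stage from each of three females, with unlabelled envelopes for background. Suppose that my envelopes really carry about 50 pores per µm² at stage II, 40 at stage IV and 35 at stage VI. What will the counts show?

Counting lectin spots as pores relies on the target sugar being concentrated in one compact patch per pore. Wheat germ agglutinin meets that condition because it binds O-GlcNAc nucleoporins in the central channel. Concanavalin A instead binds mannose-rich N-linked glycans. These occur on the pore protein gp210, but also on many other glycoproteins of the envelope and attached endoplasmic reticulum. Off-pore labelling could therefore rival the pore signal, and it need not be constant across stages. Unlabelled envelopes cannot reveal it.

Even the pore-associated signal is poorly suited to spot counting. The glycans face the membrane lumen, so access without permeabilisation depends on damage during preparation. Moreover, gp210 surrounds the pore in a ring roughly 150 nm across, comparable to the 140–170 nm spacing implied by these densities. Neighbouring rings would merge or break into several spots.

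The counts are therefore unlikely to reproduce 50, 40 and 35 per µm². Patchy, widespread labelling will probably yield spurious spots and threshold-dependent densities, with undercounting where signal merges or access is poor, so even the decline may be obscured. Fluorescent wheat germ agglutinin, checked against an anti-nucleoporin antibody, should give one resolvable spot per pore and recover approximately the true values.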